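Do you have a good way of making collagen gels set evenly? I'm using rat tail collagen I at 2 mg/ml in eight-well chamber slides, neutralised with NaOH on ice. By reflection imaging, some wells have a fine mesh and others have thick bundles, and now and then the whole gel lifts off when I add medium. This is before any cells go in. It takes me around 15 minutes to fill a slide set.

My best bet is that the collagen starts assembling during those 15 minutes, so each well gets a different temperature history. Slow assembly in the cool gives thick bundles, while rapid warming to 37°C gives a fine mesh. Neutralise only enough for one slide at a time, using chilled tips and reagents, and dispense within two or three minutes with the slide on a cold metal block. Then move it straight onto a prewarmed metal block in a humidified 37°C incubator. About 150 to 200 µl per well is a reasonable start.

The next suspect is uneven pH, since NaOH alone overshoots easily and mixes poorly into viscous collagen. Combine 10x PBS or medium, water, NaOH and HEPES (10 to 20 mM final) first, then add the collagen and pipette slowly until uniform, avoiding bubbles. Aim for pH 7.2 to 7.4, checking a drop on narrow-range paper, and redo the titration for each collagen lot.

To tell these apart, number the wells in filling order on your next run. A trend from first to last points to timing or temperature, whereas random differences or patches within a well suggest mixing. Differences between whole batches suggest pH. Image at the same height, say 50 to 100 µm above the glass at the well centre, because fibres near surfaces look different anyway.

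The lifting is probably just weak attachment to the glass. Coat with 0.1 mg/ml poly-D-lysine, rinse and dry before casting. Let the gels set undisturbed for 45 to 60 minutes, then run warm medium slowly down the wall. If they still lift, follow the coating with 0.1 to 0.5% glutaraldehyde for 15 minutes and wash very thoroughly, as any residue will harm your cells later.

If the structure still varies, try a fresh bottle of collagen, kept at 4°C and never frozen. Once it works, keep the setting temperature fixed across experiments, because pore size affects how cells migrate.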